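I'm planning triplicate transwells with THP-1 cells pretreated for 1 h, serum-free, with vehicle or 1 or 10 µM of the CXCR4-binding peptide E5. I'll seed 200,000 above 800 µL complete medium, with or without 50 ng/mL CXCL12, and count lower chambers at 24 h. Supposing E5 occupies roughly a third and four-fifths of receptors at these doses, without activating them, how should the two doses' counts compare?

If these counts misled you despite a good CXCL12 response in the vehicle wells, one explanation would be that E5 had killed cells. Mimicking strong inhibition would take substantial death at 10 µM, and receptor occupancy alone gives no reason to expect that. Such killing should also lower counts in your matching wells without CXCL12. It is an unlikely explanation, and a viability count on parallel treated cells at 24 h would cover it if basal migration is too low to judge.

Less visible is a fading blockade. E5 can dissociate, diffuse into the lower chamber and be degraded by serum proteases, while the CXCL12 gradient also decays. However, much of the directed migration should occur early, and the tenfold dose difference should preserve the ordering. Keep E5 in the seeding suspension, since washing it away could shrink both effects considerably.

Spare receptors could also let cells migrate almost normally with a third of their CXCR4 occupied. Erasing the dose difference would require the remaining fifth to be equally sufficient at 10 µM, which is less likely with CXCL12 at only about 6 nM.

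Expect fewer cells in the lower chamber at 10 µM than at 1 µM. The lower dose should give a modest reduction, possibly hard to distinguish from vehicle, and the higher dose a clear but incomplete one. Subtract each treatment's no-CXCL12 count, because serum attracts cells too, and do not expect inhibition to match occupancy numerically.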